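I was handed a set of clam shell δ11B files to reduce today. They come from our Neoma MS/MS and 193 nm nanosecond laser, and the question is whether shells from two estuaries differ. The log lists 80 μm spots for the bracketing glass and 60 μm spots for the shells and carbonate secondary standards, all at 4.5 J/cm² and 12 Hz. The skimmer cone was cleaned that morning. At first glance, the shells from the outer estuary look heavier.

Could the settings have inflated these values? On this setup, δ11B climbs when the carbonate spot is wider than the glass spot. Here the shells were ablated at 60 μm against glass at 80 μm, an area ratio of (60/80)², or about 0.56. That is below one, where I expect poorer precision but no resolvable size bias. I have no reason to correct or repeat the run on that account, so ordinary bracketing will do.

I will subtract the gas blanks and calculate R = 11B/10B for each spot. With R_glass as the mean of the two neighbouring glass measurements and δ_glass as its accepted value, δ11B = (R_shell/R_glass) × (1000 + δ_glass) − 1000.

Next comes my routine check that the secondary standards agree with their accepted values within combined uncertainty and show no trend with signal or B/Ca. Then I will average the spots within each shell and compare the estuaries, treating shells as the replicates. If the standards pass and the difference clearly exceeds its uncertainty, I will report it as real.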